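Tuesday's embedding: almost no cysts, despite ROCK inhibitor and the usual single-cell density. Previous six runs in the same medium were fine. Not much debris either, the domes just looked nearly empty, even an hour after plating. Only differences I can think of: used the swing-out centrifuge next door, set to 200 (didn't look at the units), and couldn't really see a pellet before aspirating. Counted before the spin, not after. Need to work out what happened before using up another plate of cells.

I most likely spun at 200 rpm instead of 200 × g and aspirated the cells with the supernatant. In a typical swing-out rotor that is only about 5 to 10 × g, which would explain the missing pellet. Domes that were empty after an hour, with little debris, mean the cells never went in, so there's no reason to change the medium or inhibitor.

First I'll check the display next door, or ask whoever used it last. If it was in × g, the next suspects are a spin that was too short or a small, loose pellet that I sucked up. I can test either with leftover cells from a routine passage, counting both pellet and supernatant.

Next run, I'll use our usual centrifuge at 200 to 300 × g for five minutes, in a conical tube. I'll remove the supernatant by pipette, leave about 50 µL and keep the rest until I've recounted the resuspended cells. If the count is low, I can respin it. The matrix volume should come from that second count.

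Then I'll put the first dome under the microscope before plating the others. If it looks sparse despite a good count, I'll remix and check my dilution while I still have cells.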